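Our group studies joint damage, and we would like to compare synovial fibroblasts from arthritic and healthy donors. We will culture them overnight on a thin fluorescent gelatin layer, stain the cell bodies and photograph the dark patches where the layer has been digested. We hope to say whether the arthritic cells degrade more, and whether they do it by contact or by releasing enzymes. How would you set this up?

Start by finding out whether your fibroblasts leave patches away from themselves. Mouse melanoma cells of one line do, and those patches can vary much more than the number under each degrading cell. Fibroblasts may differ, but a single score would not tell you.

Give every donor the same sparse seeding and incubation time, and include gelatin without cells as a blank. Record the percentage of cells overlying patches and the underlying patches per degrading cell. Separately, divide outside patches by the area left after subtracting thresholded cells from the field.

An outside patch does not demonstrate release, because a cell could have made it and walked away. Track both groups on the same gelatin. If the group with more outside patches moves faster, travel confounds the comparison, and even equal speeds leave footprints possible.

Next, test serum-free conditioned medium by zymography and immunoblotting, loaded by cell count. Deplete the candidate protease and repeat the three measurements. This addresses release and dependence, but cannot prove that released enzyme made the patches.

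Report both compartments if outside patches exceed the blank, and keep release as a hypothesis.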